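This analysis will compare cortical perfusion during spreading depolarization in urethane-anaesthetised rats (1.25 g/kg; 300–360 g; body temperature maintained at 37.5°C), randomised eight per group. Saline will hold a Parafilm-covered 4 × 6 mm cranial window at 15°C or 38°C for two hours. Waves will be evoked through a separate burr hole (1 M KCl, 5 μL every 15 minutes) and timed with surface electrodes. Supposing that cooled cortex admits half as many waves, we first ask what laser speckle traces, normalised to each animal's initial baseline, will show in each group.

Let's draw both traces starting at 100%, taking that baseline before the temperature changes. In healthy rat cortex, each depolarization brings a large transient hyperaemia, sometimes preceded by a brief dip, and leaves a longer, milder oligaemia. Cooling lowers metabolism and resting flow, and slows both propagation and recovery.

Could cooling shift blood pressure enough to confuse us? It would need to cool the body or provoke a substantial autonomic response. We are cooling only 24 square millimetres in an anaesthetised rat held at 37.5°C, so pressure is unlikely to leave the autoregulatory range for that reason. We should also consider normalisation: with a fixed initial baseline, a cooled peak can look small just because it starts lower. That is real information, provided we also read each rise against its own pre-wave level.

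So at 38°C we expect repeated hyperaemic peaks matching the electrode shifts. At 15°C we expect resting perfusion to fall below baseline, with about half as many peaks, probably broader and later in arriving. Halving the wave count does not imply halving either peak height or mean perfusion.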